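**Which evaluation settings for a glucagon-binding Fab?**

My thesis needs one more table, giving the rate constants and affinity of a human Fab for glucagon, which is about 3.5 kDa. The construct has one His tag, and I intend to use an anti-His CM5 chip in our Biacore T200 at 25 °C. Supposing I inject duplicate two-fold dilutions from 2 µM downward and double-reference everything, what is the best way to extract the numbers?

Most people would select all the curves and run the global 1:1 fit. The trouble is that, on your setup, some Fab-antigen pairs produce association curves that bend downward at high concentrations, especially with small peptides. The bend is still there after double referencing, and the model cannot produce a falling association signal.

Your dilution series is fine. Zoom in on 2 µM and its neighbors, and crop each association trace ahead of any downward bend. Fit what remains with y = Beq × (1 − exp(−kobs × t)), Beq being the plateau. A straight line through kobs versus glucagon concentration has slope kon.

Next, fit just the dissociation to get koff. Hold the final level at zero unless the artifact has shifted the baseline, in which case let an offset float. If the rates are too quick to resolve, a one-site fit of the plateaus before the bend still gives KD.

For your table, use the separately fitted rates and KD = koff/kon, and state the cropped time ranges in the legend.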